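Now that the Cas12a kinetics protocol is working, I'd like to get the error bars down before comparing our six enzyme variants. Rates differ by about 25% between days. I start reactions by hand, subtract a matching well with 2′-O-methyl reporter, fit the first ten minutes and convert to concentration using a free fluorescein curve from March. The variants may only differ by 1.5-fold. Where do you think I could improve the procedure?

The biggest gain will come from running all six variants on the same plate each day and expressing their rates relative to one reference enzyme, so that shared daily variation cancels. Use triplicate wells in shuffled positions on at least four days, with freshly assembled complexes. Analyse log rates with day as a blocking factor, counting days as your replicates. If the ratios repeat within 10 to 15%, a 1.5-fold difference should be resolvable.

Next, replace the March curve. Reader response drifts, and free fluorescein isn't necessarily as bright as FAM on a cleaved fragment. Put a dilution series of fully digested reporter on every plate, in reaction buffer at fixed gain. Use one buffer batch, since fluorescein is sensitive to pH.

I'd also change the blank to your ordinary reporter with enzyme and guide but no target, one per variant. The 2′-O-methyl reporter can have a different background, and activated LbCas12a can cut it even when fully modified, so you may be subtracting real activity. This varies between labs and may differ for your enzymes, so run that reporter with and without target and look for a target-dependent rise.

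For the starts, form the complexes and activate them with target for fixed times, say 20 minutes each. Prewarm everything to 37 °C, then add reporter with a multichannel pipette, using at least 5 µL, and read every 20 to 30 seconds. Fit only the linear stretch below about 10% cleavage. Ten minutes may be too long for your fastest variant, which would compress the differences, so dilute all the complexes if necessary. Single-use aliquots, low-binding tubes and 0.1 mg/mL BSA help keep dilute enzyme consistent.

Before ranking the variants, remember that preparations can easily differ 1.5-fold in active fraction. Keeping target limiting, perhaps 0.5 nM against 20 nM complex, largely removes this effect. Check that doubling the complex leaves the rate unchanged.

You can get a clue from your existing data today. If any runs reached completion, divide their slopes by their background-subtracted plateaus, using the blank's initial reading as background. If the spread shrinks, calibration is a major contributor. Otherwise, look first at temperature and enzyme handling.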